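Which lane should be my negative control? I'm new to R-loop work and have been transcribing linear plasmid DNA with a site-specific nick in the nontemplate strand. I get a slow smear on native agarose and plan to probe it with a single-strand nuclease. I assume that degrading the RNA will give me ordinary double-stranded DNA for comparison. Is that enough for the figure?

Best answer: Use untranscribed and unnicked DNA for your comparisons, because the sample with its RNA removed may be cut the most.

When an R-loop starts at a nick, the displaced strand is a loose flap that often pairs with itself. Simple hairpins seem sufficient. After RNase H destroys the RNA, that flap may return slowly or never, leaving unpaired template where S1 can sever the molecule.

Split each nicked or unnicked, transcribed or untranscribed sample four ways: no enzyme, S1, RNase H, and both simultaneously. Keep S1 low enough that the nick alone causes hardly any breakage. By itself, S1 should mostly clear your slow smear. With both enzymes, nicked and transcribed DNA should yield a crisp fragment extending from the upstream end to the nick. You should also see a faster smear, about 100–200 bp shorter than the downstream arm, while much DNA stays full length.

This has only been characterized for one GC-skewed region in vitro. Run your flap through a DNA folding program, since a weak folder may just zip back.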